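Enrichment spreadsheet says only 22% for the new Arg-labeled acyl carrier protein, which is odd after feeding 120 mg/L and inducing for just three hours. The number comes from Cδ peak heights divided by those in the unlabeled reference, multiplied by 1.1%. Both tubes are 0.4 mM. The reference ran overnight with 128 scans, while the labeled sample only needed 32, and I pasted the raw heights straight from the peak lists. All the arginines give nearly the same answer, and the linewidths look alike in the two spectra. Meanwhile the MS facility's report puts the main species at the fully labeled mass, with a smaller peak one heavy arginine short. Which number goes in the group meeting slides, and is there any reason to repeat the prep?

Put the MS result on the slides, and don't repeat the prep. The spreadsheet is missing the scan correction. Signal adds in proportion to the number of scans, so the labeled heights need multiplying by 128/32, which turns 22% into 88%. The square root applies only to signal-to-noise. That fits a fully labeled main species with a smaller peak one heavy arginine short, and it explains why every arginine was low by the same factor.

To get a percentage from the MS, take the average number of heavy arginines, weighted by peak area, and divide by the number in the sequence. With just those two peaks, enrichment is n/(n + r), where n is the number of arginines and r is the smaller peak's area divided by the main one's. Until you have that, "predominantly fully labeled by intact MS, about 90% by NMR" is a fair description.

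Treat the NMR figure as supporting evidence, since it depends on weak natural-abundance peaks and on the two concentrations. Before quoting it, check that receiver gain, recycle delay and processing scale match, including NC_proc if the data are from TopSpin. A difference of several points from the MS is no concern. Add a scans column to the spreadsheet so the next sample is normalized automatically.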